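An immunologist may reasonably assume that a blood cell making interferon-gamma after exposure to a peptide has recognised that peptide. By 24 hours, however, many producers are bystanders, roused by the real responders. Subtracting a solvent control leaves them in the total, because they respond only when the specific cells do.

A fly geneticist may likewise assume that a heart driver affects only the heart. Yet silencing Stim with 4xhand-GAL4 also spoils the wings, probably through accessory pumps where the driver is active, and this exaggerates the lifespan cost of heart trouble. In the first case, and probably the second, a selection rule reaches beyond its intended cells.

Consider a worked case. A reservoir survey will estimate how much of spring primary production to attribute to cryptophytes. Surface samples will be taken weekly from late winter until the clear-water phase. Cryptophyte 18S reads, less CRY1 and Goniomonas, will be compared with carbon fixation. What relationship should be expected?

Once again a single rule defines the group, and anything else satisfying it is assigned the group's activity. Photosynthetic genus names take the place of cytokine or driver, and removing known heterotrophs is the reassuring control. The unintended cells are aplastidic cryptophytes, which lack visible chloroplasts and, on limited evidence, appear to share those names. Where they abound, expect substantial reads alongside little fixation, particularly before the bloom. Cryptophytes would be credited with too much early production. Bystander lineages can be gated away and wings clipped, but these cells cannot yet be removed by name.

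Reads stripped of CRY1 and Goniomonas are thus no measure of photosynthetic cryptophytes until cells show otherwise. Preserve water with every DNA sample, and score probe-labelled cryptophytes for chloroplast autofluorescence. Count and measure chloroplast-bearing cells in settling chambers, multiply each taxon's concentration by its mean cell volume, and sum. Compare carbon fixation with that plastidic biovolume.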